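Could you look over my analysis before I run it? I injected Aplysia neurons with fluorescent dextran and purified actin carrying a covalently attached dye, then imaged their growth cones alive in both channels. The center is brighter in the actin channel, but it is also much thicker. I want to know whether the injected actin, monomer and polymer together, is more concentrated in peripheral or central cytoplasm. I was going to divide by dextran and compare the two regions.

Each pixel in your actin image collects light from the injected molecules above it, so its brightness depends on both concentration and depth. Dextran reports the accessible depth, and your ratio is the right analysis.

More work is needed when G-actin is stained with DNase I. That probe also binds pointed ends and mitochondria, so its non-extractable signal must be measured in sister cells permeabilized before fixation. Your dye is attached to the actin itself, and you want to count every form of that actin. There is no probe binding to subtract.

Go ahead as you intended. Subtract background from both channels, confirm that neither is saturated or bleeding into the other, and mask pixels with almost no dextran. Calculate R = labeled actin/dextran in each region, then R(periphery)/R(center) for each cone, which cancels differences in the amount injected. Repeat across cultures and report the result with its uncertainty. A value above one means that total labeled actin is more concentrated per accessible volume in the periphery.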